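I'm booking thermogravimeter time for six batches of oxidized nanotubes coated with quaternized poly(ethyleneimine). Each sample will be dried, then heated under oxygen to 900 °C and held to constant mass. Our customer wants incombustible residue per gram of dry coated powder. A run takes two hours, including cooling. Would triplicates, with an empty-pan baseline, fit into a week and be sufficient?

Your method lumps several materials into one mass change. That misleads when the lump is credited to just one of them, as when an antibody assay counts both active and inactive forms of the blood protein ANGPTL3 and is read as active protein.

Tubes coated like yours probably do burn early, together with the polymer. Anyone calling the early loss "polymer" could be two- to threefold high, even with a bare-tube blank, and should measure nitrogen.

You, however, want only what remains after both have burned. Carbon lost at 350 °C and carbon lost at 600 °C are equally absent at the end.

Go ahead with triplicates. Book 36 hours for the eighteen runs, plus baseline time. Divide each baseline-corrected final mass by its dry starting mass, and report each batch's mean and standard deviation.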